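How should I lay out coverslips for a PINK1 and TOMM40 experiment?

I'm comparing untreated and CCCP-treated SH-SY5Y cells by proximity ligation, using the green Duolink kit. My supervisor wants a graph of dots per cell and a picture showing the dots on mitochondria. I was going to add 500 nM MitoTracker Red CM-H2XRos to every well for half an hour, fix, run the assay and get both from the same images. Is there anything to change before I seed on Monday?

Yes, double your coverslips and leave half unstained. That dye can reduce PLA dot numbers when loaded before fixation, so your graph should come entirely from coverslips without it. Stain the parallel half for the localization picture and mitochondrial content. Giving every well the same dose won't guarantee equal losses, because CCCP collapses the potential that drives uptake. For that reason, immunofluorescence on spare coverslips is your better measure of content here. The loss is poorly documented, but you can check it by counting stained and unstained cells with identical imaging in both conditions.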